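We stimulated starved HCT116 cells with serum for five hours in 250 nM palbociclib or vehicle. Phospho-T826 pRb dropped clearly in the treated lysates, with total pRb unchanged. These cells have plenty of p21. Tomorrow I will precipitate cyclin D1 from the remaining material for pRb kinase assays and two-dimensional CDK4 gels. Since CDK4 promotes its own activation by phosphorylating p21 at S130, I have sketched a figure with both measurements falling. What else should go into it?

Add a p21 precipitation, because that is where both decreases should appear. Cyclin D1 precipitates will probably keep their T172 phosphorylation and activity, even though your pRb blot already shows inhibition.

The S130 argument applies to p21-bound kinase. That is the majority before treatment, but afterward the active complexes appear to be p21-free. Your cyclin antibody collects both kinds, and the washes should release palbociclib.

1. Share each lysate among p21, cyclin D1 and cyclin D3 antibodies, and blot the precipitates for CDK4, cyclin and p21.
2. Plot the most acidic, T172-phosphorylated spot as a fraction of all CDK4, and plot activity per recovered CDK4. Show recovery too, since ratios conceal redistribution.
3. Run cultures with roscovitine throughout stimulation, which should lower cyclin-bound T172 phosphorylation.
4. Deplete p21, then precipitate cyclin D1 from the supernatant. Active kinase should remain after palbociclib. This tests an explanation so far inferred from qualitative blots in one line.

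Keep your dose and lead with cellular pRb. The p21 result is only supportive, because CDK2 or CDK7 inhibition also produces it.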